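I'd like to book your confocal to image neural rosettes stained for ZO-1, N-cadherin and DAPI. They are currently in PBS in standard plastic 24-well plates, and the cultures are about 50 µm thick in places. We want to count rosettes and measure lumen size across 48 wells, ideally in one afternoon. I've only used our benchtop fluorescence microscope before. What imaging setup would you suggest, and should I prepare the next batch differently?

I'd use a 10x dry objective for counting and a long-working-distance 20x for lumens, since standard plastic is too thick for most immersion objectives.

1. Book a 30-minute trial first, and bring your fluorophore details.
2. Image four to six preset positions per well, with roughly 5 µm steps at 10x and 2 µm at 20x, keeping settings constant. Four hours allows only five minutes per well, so limit 20x stacks to one or two.
3. Measure each ZO-1 outline at its widest plane, since projections can merge lumens.

For the next batch, use coated #1.5 glass or imaging-polymer plates, permeabilise with 0.3% Triton and stain overnight. An 80% glycerol mountant will improve imaging at depth. Your current plates should do for counts and larger lumens.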